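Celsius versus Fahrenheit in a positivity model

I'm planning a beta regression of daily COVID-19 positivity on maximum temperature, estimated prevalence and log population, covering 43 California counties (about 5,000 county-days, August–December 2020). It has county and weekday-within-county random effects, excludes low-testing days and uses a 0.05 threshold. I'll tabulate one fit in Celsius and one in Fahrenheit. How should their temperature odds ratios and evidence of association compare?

Each temperature reading enters the second fit through F = 1.8C + 32, which loses no information. In a logit-link model, the factor of 1.8 is absorbed by the slope and the offset of 32 by the intercept. The county and weekday random intercepts, other slopes and fitted positivities are unchanged, and excluding low-testing days removes the same rows.

Information could be lost if converted temperatures were rounded. Even whole-degree rounding adds only about 0.3 degrees of error, against seasonal variation of many degrees, so its effect would be negligible. Converting one unrounded column avoids it entirely.

Another concern is that 5,000 county-days might yield significance from uninformative temperatures. Sample size alone cannot do that, since a correctly specified test rejects a true null about 5% of the time at any size. Serial correlation and shared seasonal trends could make these p-values much too small or confound the association, but they would affect both fits identically and cannot alter the comparison between units.

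The Fahrenheit coefficient, and its standard error, will therefore equal the Celsius values divided by 1.8. The odds ratio per °F is the odds ratio per °C raised to the power 5/9, as are its confidence limits. For illustration, 0.980 per °C becomes about 0.989 per °F, which looks closer to one only because the step is smaller. The test statistic, p-value, likelihood, AIC and decision at 0.05 will be identical apart from numerical tolerance. Tabulating the effects per 10 °C and per 18 °F will give matching odds ratios.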